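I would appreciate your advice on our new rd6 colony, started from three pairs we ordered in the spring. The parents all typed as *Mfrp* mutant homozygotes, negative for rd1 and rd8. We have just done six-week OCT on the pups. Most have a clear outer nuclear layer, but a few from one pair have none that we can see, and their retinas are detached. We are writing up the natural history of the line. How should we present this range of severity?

Hold off on attributing that range to MFRP loss. A severe subset from one pair suggests a second recessive mutation, and the first to check is *Pde6b* rd10. It can be present in purchased rd6 animals, and your rd1 test reads exon 7 while rd10 is in exon 13.

1. Pause new matings. Amplify exon 13 from all six parents and the scanned pups, and Sanger sequence c.1678C>T. If rd10 is responsible, the coding strand will show both C and T in that pair and only T in their severe pups.
2. Rebuild from rd6 homozygotes showing only C and lacking rd1 and rd8. Normal-looking siblings may be carriers, so choose by genotype. Save DNA and screen any newcomers.
3. Base the natural history on clean animals, and report double mutants separately. Without mice carrying only rd10, you cannot claim that detachment needs both mutations.
4. Scan new litters at four and six weeks, and stay alert in later generations.

The precedent is a single colony, so your cause may differ. If exon 13 is normal, sequence affected and unaffected relatives' genomes at about 30-fold coverage before guessing another gene.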